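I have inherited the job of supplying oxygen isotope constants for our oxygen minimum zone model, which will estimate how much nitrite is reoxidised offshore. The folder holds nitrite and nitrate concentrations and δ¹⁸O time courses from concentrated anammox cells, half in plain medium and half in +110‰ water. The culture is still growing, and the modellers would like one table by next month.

I could fit everything at once, but what would that conceal? These cells may swap oxygen quickly between nitrite and water. If my equations miss some of that, the label amplifies the error and the fitted isotope effects can soak it up. I would hand over a biased compromise with convincing curves.

Could I just supply the combined nitrate term, E = ⅔εoxidation + ⅓εwater, covering oxidation and water incorporation? It is better constrained than its parts, but it can drift too.

So I need intermediate waters to tell trend from scatter. I'll run unlabelled, +25, +55 and +110‰ in triplicate, splitting each harvest across them. Each bottle gets its own fit, and every parameter, E included, gets plotted against water δ¹⁸O. Only flat plots justify pooling.

If anything slopes, I'll refit at several fixed, shared exchange rates. Whatever drift survives goes into the table as model uncertainty. I'll favour the near-natural values, noting that they aren't proven unbiased, and ask for reoxidation to be recalculated over the whole range.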